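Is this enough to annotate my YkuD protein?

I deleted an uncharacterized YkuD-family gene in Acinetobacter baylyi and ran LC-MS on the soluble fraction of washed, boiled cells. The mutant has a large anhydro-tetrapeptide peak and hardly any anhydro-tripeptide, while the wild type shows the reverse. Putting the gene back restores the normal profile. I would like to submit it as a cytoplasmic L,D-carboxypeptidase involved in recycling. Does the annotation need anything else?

Search your LC-MS files for UDP-MurNAc-tetrapeptide first. When the recycling carboxypeptidase is missing, Mpl attaches untrimmed tetrapeptide to UDP-MurNAc, so this precursor becomes abundant while UDP-MurNAc-pentapeptide falls. If it stays undetectable, doubt your annotation.

Your two peaks cannot decide the matter because they are pieces of old wall. A periplasmic L,D-transpeptidase creates tripeptide stems there, so deleting it can give the same shift, which complements equally well. Your nearly absent tripeptide actually points toward the wall, which can keep supplying tripeptide in a carboxypeptidase mutant.

Next, digest sacculi from both strains with muramidase. Loss of 3-3 cross-links, tripeptide stems and glycine-exchanged stems indicates a transpeptidase.

Then delete the importer gene ampG in both strains and analyze cells and supernatant. A cytoplasmic enzyme should no longer affect anhydro-tetrapeptide, so a surviving difference suggests action before import.

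These expectations rest on limited work in one species, so confirm your assignment with purified protein and an intact, functional fluorescent fusion. For now, say only that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.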